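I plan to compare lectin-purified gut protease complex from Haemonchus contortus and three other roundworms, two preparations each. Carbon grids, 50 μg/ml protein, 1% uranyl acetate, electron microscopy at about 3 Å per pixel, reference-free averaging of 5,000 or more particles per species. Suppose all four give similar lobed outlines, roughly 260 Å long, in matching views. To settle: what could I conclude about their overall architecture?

I first want to know whether the grids can supply enough separate particles. Taking the complex as roughly 1 MDa, 50 μg/ml is about 50 nM, so a 3 μl drop holds around 10¹¹ particles. Diffusion could deliver roughly a thousand per square micrometre in a minute, against a packed layer of perhaps two thousand. Crowding is possible, but shorter adsorption fixes it, and even a hundred per square micrometre gives 5,000 particles in some tens of images.

Could dilution or the acidic stain take the complex apart first? Uranyl acetate is near pH 4, but it fixes proteins well within a second, much faster than a complex that survives lectin washing is likely to dissociate. Serious breakdown should give assorted fragments, so a recurring 260 Å shape across eight preparations argues against it.

Next I compare the detail available with the detail needed. Each particle spans about 87 pixels, and sampling permits 6 Å, so the stain sets the limit at roughly 20 to 25 Å. That comfortably resolves lobes of perhaps 50 to 100 Å. Dividing 5,000 particles among 20 to 50 classes leaves 100 to 250 each, improving signal to noise roughly ten- to fifteenfold.

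Preferred orientation and flattening could hide differences in thickness. However, they would hardly turn unrelated structures into the same lobed outline at the same size, especially in several matching views, and reference-free averaging imposes no shared template.

I would conclude that the purified complexes share a similar overall size, shape and lobe arrangement at low resolution, supporting a conserved architecture across these four species. That would not establish identical subunits, stoichiometry or internal cavities, which would need mass spectrometry and three-dimensional reconstruction.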